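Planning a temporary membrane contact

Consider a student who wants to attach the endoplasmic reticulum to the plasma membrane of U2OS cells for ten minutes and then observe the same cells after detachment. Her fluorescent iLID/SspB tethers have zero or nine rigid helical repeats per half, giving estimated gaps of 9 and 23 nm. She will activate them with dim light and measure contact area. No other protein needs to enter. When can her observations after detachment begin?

The answer depends on the tether. In U2OS cells, lengthening the rigid spacer accelerates contact formation, increases contact size and delays dissolution, leaving more area at the end of observation. Spacerless contacts reverse best, with half-times of several minutes. Nine repeats are worth the delay when Kv2.1 or activated STIM1 requires entry.

Before giving both tethers one waiting time, she should record their starting membrane fluorescence and apply an identical pulse. She then follows recovery under non-activating illumination for at least five half-times of the slower tether, and fits an exponential with an unconstrained plateau. Half-times and the proportions of induced area remaining are compared across all cells and among equally bright ones. Differences among equally bright cells require separate waits, whereas differences that matching removes require controlled expression.

"Do we know why the long ones hang on?" she asks.

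The cause is unsettled. They might engage more tethers over a wider area, or simply be more plentiful at the membranes. Under either explanation, she should choose the spacerless construct and start observing once area regains baseline.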